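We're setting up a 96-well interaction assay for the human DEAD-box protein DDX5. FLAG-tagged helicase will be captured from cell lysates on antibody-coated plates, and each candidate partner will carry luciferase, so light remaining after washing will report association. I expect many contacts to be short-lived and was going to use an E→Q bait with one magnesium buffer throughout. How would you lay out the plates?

Using one E→Q bait in one buffer is convenient, but it can leave real partners dark. Your wells depend on complexes surviving lysis and washing, just as beads do. The mutation that keeps Siwi on Vasa makes DDX43 retain less Ago3, despite its tight hold on RNA with ATP.

Build the plates around wild-type DDX5, and divide the cells for each candidate before lysis. Give the first block of wells 1 mM EDTA with no magnesium or ATP. In one silkworm line, this boosts recovery of both complexes I mentioned, and your plate will test whether DDX5 follows suit. Give the second block 5 mM magnesium acetate, and the third magnesium plus ATP or AMP-PNP, since nucleotide is essential for some helicase partners and releases others.

Include tag-only wells in every block. Capture for an hour at 4°C, wash three times in the respective buffer, and read all wells in the same luciferase reagent. Subtract tag-only luminescence and divide by captured bait, measured by ELISA. Follow up candidates that reproducibly exceed background in any block.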